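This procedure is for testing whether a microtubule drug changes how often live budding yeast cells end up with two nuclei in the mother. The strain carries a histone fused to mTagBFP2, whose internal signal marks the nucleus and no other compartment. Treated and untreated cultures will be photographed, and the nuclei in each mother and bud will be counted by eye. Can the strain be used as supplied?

Yes. Many mTagBFP2 organelle fusions can show an intermittent surface ring in yeast, which matters when asking whether a protein reaches the plasma membrane. Here you count correctly labeled nuclei, so a ring of any origin is irrelevant.

1. Split one culture between drug and solvent, so that the starting cells match.
2. Collect blue z-stacks and a transmitted-light image, to capture every nucleus and cell boundary.
3. Count nuclei with sample names hidden, to avoid bias.
4. Repeat with independent cultures to estimate variation, and report the binucleate fraction using this strain.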